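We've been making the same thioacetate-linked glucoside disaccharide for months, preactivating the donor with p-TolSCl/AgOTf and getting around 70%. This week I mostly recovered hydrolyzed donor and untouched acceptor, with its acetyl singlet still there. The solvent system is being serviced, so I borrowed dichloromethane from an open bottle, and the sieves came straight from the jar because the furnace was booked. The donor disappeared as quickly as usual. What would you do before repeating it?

I'd dry everything first. The donor activated normally, then almost certainly met water from the solvent or sieves. The recovered acceptor clears the thioacetate.

1. Activate the sieves at about 300 °C for several hours, or flame-dry them under vacuum, and cool under argon. A few should get distinctly hot with a drop of water.
2. Use sealed anhydrous, amylene-stabilized dichloromethane, or distill from calcium hydride.
3. Coevaporate donor and acceptor separately with toluene and dry under high vacuum.
4. Stir the donor with sieves for 30 to 60 minutes before cooling, and dry the acceptor solution too.

Then run a small trial under your usual conditions, reusing the recovered acceptor after purification. If hydrolysis persists, replace the AgOTf, which is hygroscopic, and check for leaks.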